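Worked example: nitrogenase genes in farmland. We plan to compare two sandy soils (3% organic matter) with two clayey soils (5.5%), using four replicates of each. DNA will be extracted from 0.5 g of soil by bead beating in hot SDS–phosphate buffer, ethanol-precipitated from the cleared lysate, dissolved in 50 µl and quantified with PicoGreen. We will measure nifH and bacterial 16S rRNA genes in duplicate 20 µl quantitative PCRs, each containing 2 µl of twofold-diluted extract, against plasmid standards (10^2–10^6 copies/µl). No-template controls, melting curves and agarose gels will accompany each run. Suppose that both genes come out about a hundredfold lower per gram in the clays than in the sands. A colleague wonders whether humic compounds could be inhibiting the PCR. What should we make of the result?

Let's trace what reaches the PCR tube. Hot SDS and phosphate extract humic material along with DNA, and ethanol precipitates both. We have no cleanup step, so each reaction receives the equivalent of 1 µl of crude extract, or 10 mg of soil. We then read it against clean plasmid, which assumes equal amplification, and compare soils, which assumes that any inhibition cancels.

Neither assumption is safe. A hundredfold difference is about 6.6 cycles, which we would get if amplification fell from 2.0-fold to about 1.65-fold per cycle in a reaction that should cross threshold at cycle 17. That is well within reach for such crude extracts. The clays have only about twice the organic matter, but inhibition can rise steeply with concentration. Our blanks, melting curves and gels check contamination and product identity, so they could all look fine.

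We could also be recovering less DNA from the clays, whose surfaces adsorb it. Phosphate reduces that loss without guaranteeing equal recovery. PicoGreen cannot settle the matter alone, because humics also interfere with its fluorescence.

Now consider the biology. Clayey soils richer in organic matter usually carry at least as many bacteria as sands. A hundredfold fall in 16S, matched by nifH, looks much more like a shared measurement loss. Taking their ratio is no sure remedy, since the two assays can differ in their sensitivity to inhibitors.

We should therefore treat the result as a probable artefact, with our colleague's explanation the leading one. We should spike each extract with a known amount of an unrelated template and run tenfold and hundredfold dilutions. A delayed spike, or dilution-corrected counts that rise, would confirm inhibition. Then we should purify the extracts and repeat, adding a recovery standard to the soil before extraction to reveal adsorption losses. Until then, we cannot say the clays contain fewer diazotrophs.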